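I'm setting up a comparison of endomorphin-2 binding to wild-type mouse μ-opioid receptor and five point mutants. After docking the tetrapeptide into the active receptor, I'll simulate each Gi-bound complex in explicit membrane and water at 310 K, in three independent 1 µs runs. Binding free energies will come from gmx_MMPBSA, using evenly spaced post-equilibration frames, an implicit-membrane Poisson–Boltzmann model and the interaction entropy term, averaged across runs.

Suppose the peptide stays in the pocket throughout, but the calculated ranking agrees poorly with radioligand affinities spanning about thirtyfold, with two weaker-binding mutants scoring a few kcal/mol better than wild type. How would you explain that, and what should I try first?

I first convert the experimental range into energy. Thirtyfold at 310 K is only about 2.1 kcal/mol, so any step that adds a few kcal/mol of error can scramble the whole ranking.

The peptide stays bound, so I can follow its energy from the frames onwards. Each frame gives a large direct interaction energy, much of which is cancelled by Poisson–Boltzmann desolvation. The interaction entropy term, however, takes an exponential average of the direct energy's fluctuations without that cancellation. It converges only when their standard deviation is below roughly 3 to 4 kcal/mol. For a flexible peptide with a protonated amine paired to the pocket aspartate, I would roughly expect 10 or more. Nearly all the frames then count for nothing, and the result is set by a few extreme ones. A single brief loosening of the salt bridge can move the term by several kcal/mol or much more, and averaging three runs will not cure that. A mutant that happens to miss such an excursion receives a smaller penalty and appears to bind better.

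Some real contributions also get left behind. Using only the bound trajectory omits a mutation's effects on the empty receptor and on the balance between active and inactive states, while continuum solvent loses bridging waters. These could each be worth a kcal/mol or so and may limit the final agreement, but they are probably smaller than the entropy noise.

My likeliest explanation is therefore an unconverged interaction entropy term. I would first rerank the same frames without it, which needs no new simulation, and check each run's interaction energy standard deviation and whether the entropy term accounts for the two misplaced mutants. I expect the ranking to improve, although the remaining values are only relative scores and close pairs will stay unresolved. If the inversions persist, I would move to alchemical mutation calculations in the bound and empty receptor.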